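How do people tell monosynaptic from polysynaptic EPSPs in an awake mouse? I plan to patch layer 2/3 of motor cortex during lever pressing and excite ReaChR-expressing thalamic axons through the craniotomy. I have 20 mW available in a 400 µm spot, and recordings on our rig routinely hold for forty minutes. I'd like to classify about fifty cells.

Best answer: People will warn you about losing cells before you can test them, but forty minutes gives you room. The subtler issue is that the best-known test belongs to a different kind of experiment. Its concentrations and supporting reagents were settled by what worked there, and neither is guaranteed to carry over.

I mean the slice method, in which TTX abolishes release and 4-AP brings back the direct part. Its micromolar TTX might not silence deep neurons in your mouse, giving false connections, and 4-AP is a convulsant that you don't need. In vivo, with light as strong as yours, monosynaptic EPSPs outlast TTX alone while polysynaptic ones go. That is an empirical fact, and why slices behave otherwise is unsettled.

Set aside roughly 15 cells for calibration. Measure EPSP onset with 2 ms pulses at 20 mW, apply 1 mM TTX to the surface, confirm that current steps no longer trigger spikes, and stimulate again. Persistence means connected, and disappearance means no detectable direct input. Choose the baseline latency that best splits the groups, which should be about 5 ms. Unless they overlap substantially, classify your lever-pressing cells by that cutoff, with no drugs. Don't dim the light afterward, because that can delay direct responses.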